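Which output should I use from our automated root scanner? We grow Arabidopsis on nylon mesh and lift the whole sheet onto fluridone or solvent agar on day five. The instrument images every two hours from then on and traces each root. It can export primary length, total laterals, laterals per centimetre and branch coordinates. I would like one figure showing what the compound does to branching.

Export the branch coordinates. Split each trace at the tip's position in the first frame, then plot emerged lateral counts over time for each segment against the matching control segment. Compare at three to four days, and report segment lengths too. Fluridone adds laterals to root already present, apparently through a brief auxin rise, but suppresses them on subsequent growth. Your total could therefore match the controls despite two real effects. Laterals per centimetre also folds in slower elongation, and analysing only the fresh growth would discard the increase.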